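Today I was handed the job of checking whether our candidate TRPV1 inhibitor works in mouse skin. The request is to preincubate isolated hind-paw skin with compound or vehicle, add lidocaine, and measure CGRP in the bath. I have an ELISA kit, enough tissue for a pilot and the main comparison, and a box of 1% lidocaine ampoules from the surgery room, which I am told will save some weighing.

I make 1% about 37 mM, which worries me. In mouse sciatic nerve, 30 mM already depresses normal release and adds secretion that bypasses TRPA1 and TRPV1, partly using internal calcium. An effective inhibitor could look useless. At 10 mM, losing either channel costs over 90% of the response.

I will therefore weigh out lidocaine hydrochloride monohydrate at 2.89 mg/mL in buffer, pH 7.4, for 10 mM. Skin may behave differently, so my pilot must show release that vanishes in calcium-free buffer or, better, double-knockout skin before I compare compound with vehicle.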